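Two days after the death gene hid is switched on in developing fly neurons, much of their branching material can remain, although almost none survives to adulthood. These leftovers possibly continue to guide neighbouring cells, so an adult inspection can lend false confidence to a weak developmental effect. In general, a tool's coverage must be established during the period on which the conclusion rests.

**Worked case**

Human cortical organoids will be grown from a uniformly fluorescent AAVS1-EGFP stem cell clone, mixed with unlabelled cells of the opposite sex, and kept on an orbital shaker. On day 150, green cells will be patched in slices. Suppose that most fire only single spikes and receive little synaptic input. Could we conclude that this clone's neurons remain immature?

Here too, coverage is known at one stage and relied on at another. The fly inspection comes too late, and this one comes too early. Any descendants that lose their colour will pass for the unlabelled line, and their abilities will never be credited to the clone.

There is a specific reason for suspicion. After grafting into mouse cortex, human progenitors can silence EGFP as they turn into neurons, even from AAVS1. If the more mature cells are preferentially affected, green-cell recordings understate both maturity and connectivity. That bias is plausible in grafts and would need testing in organoids.

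The supposed result therefore describes only the cells that remain green. To extend it, identify the clone in day-150 sections by sex-chromosome probes, having first imaged native EGFP. Compare visibility in NeuN-positive cells with that in cells bearing SOX2 or DCX. If many neurons are dark, patch and fill nonfluorescent cells, establish their origin afterward, and include those belonging to the clone.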